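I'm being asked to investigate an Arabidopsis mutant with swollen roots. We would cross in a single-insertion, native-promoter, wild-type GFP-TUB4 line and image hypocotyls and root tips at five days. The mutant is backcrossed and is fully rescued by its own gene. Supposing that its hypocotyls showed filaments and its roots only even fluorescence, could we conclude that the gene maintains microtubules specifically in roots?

A second mutation would be the standard objection, but backcrossing and rescue tie the swelling to this gene.

The weaker link is inferring that a structure is absent because a tagged component fails to outline it. If tissues differ in how well they incorporate that component, the label will create an apparent tissue-specific defect all by itself.

Wild-type GFP-TUB4 does exactly this. Even in normal plants it labels shoot microtubules and remains cytosolic in roots. Our supposed result would therefore say nothing about the gene, and we would be crediting the mutation with the reporter's shortcoming.

I'll use native-promoter GFP-TUB4 carrying alanine in place of Thr166. It labels root microtubules strongly, probably because it avoids phosphorylation there, and has no reported growth defects. I'll screen about ten lines in root tips, cross in a good one, and compare mutants with normal siblings. If only the mutants lack T166A-labelled filaments, I'll confirm the loss by anti-tubulin staining.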